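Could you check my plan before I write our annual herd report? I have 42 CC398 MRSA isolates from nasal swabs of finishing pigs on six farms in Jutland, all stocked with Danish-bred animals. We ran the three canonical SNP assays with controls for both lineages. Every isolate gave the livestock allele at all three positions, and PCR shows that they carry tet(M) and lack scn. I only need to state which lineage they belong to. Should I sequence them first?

You can report them as classic livestock-associated CC398 without sequencing.

The SNP assay misleads when a "human" call is taken as proof of human ancestry where another animal lineage circulates. That happens in China, where a separate animal-adapted clade, including pig MRSA, types as human. Recognising it takes a tree containing regional animal genomes, backed by missing immune evasion genes and markers such as tet(L).

Your pigs are Danish, so they come from a population dominated by the very lineage the assay recognises. You also have positive livestock calls throughout, which leaves no human result to reinterpret.

Confirm that both controls gave their expected alleles and that the blanks were clean. Then tabulate the three SNP calls, tet(M) and scn for each isolate, grouped by farm. State that the assignment rests on the canonical SNPs and that gene content agrees with it. Genomes would become worthwhile if you later wanted to trace spread between the six farms, because a shared lineage cannot establish that.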